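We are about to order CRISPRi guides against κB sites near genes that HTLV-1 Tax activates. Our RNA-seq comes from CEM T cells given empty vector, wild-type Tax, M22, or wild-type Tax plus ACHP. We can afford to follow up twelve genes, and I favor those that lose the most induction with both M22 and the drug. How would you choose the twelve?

Rank them at matched Tax protein. Both M22 and ACHP can destabilize Tax in T cells without lowering its mRNA, so your shortlist could include genes driven through other pathways. This varies between laboratories, so immunoblot your own cultures first.

If Tax is reduced, build an uninhibited wild-type dilution series at constant total DNA, measuring Tax protein and candidate transcripts. Score each gene as (observed fold change − 1)/(fold change expected at equal Tax − 1). Set aside genes barely induced at that Tax level, and order guides for those scoring well below one.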